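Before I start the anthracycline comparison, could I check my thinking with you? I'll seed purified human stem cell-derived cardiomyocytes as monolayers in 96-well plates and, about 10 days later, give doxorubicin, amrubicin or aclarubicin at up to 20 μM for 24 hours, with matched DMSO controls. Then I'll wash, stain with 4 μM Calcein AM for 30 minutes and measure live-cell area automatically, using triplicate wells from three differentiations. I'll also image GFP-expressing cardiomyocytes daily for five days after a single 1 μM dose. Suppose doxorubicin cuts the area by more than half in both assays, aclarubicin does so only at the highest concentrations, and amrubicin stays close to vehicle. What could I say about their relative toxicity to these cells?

I'll follow the drug first. Amrubicin is reduced to the more potent amrubicinol, so it could look mild if these cells made little of that metabolite. However, the parent is itself active, cardiomyocytes have carbonyl-reducing enzymes, and the test reaches 20 μM. Differences in uptake or conversion would also be part of its toxicity to these cells. They matter mainly when extrapolating to patients, where other tissues supply metabolite.

Next I follow the signal. Calcein AM must enter, be cleaved by esterases and stay behind an intact membrane. Could fluorescent anthracyclines distort that? Their signal is unlikely to rival bright calcein after washing, and doxorubicin fluorescence would tend to add apparent area. Suppressed transcription might dim GFP, but would not readily explain the matching calcein loss. Conversely, washing could remove weakly attached living cells, but the longitudinal GFP images show loss without relying on that staining procedure. Area does combine death, detachment and shrinkage, so I would describe it as live-cell area, without converting it to a percentage killed.

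I would be comfortable saying that, under these conditions, doxorubicin is the most toxic to these cardiomyocytes, aclarubicin is intermediate with substantial toxicity only at high concentrations, and amrubicin is the least toxic, causing little detectable loss. The five-day assay shows that amrubicin's sparing at 1 μM persists beyond the first day. That ranking applies at equal applied concentrations, and does not by itself establish preserved contractile function or cardiac safety at equally effective anticancer doses.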